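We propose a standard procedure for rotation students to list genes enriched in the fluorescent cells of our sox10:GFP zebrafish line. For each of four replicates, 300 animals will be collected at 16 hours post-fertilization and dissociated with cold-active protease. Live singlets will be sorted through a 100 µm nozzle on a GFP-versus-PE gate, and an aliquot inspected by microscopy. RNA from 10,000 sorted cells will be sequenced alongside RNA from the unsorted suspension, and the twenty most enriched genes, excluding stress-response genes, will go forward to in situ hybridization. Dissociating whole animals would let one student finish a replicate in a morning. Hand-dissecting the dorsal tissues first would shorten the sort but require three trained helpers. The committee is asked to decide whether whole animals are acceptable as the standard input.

Let's ask what the rest of the embryo brings into the tube, and whether dissection would remove anything that could spoil our list. Yolk contributes autofluorescent material that can resemble weak GFP. However, it generally appears in both the green and PE channels, so our gate is suited to rejecting it, and microscopy will show whether we collected fluorescent cells. Singlet gating limits negative cells riding along with positive ones. RNA from broken cells is greatly diluted during sorting and is also present in the reference, so it is unlikely to top an enrichment list.

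Next we should consider the reporter, since sox10 labels otic tissue as well as neural crest, and transgenes can be expressed elsewhere. That would matter if we promised a pure neural crest list. We are asking about the fluorescent cells, though, so all of them count, and in situ hybridization will locate each candidate. A dorsal dissection would retain the otic region anyway.

Could whole animals make the sort damagingly long? If we assume a cautious 1% of events are usable positives, at a typical 2,000 events per second, 10,000 cells take about eight minutes. Even several times that is manageable, and 300 embryos should supply ample cells. The protease can strip surface proteins, but our label is intracellular, and working cold suppresses transcriptional responses. Only the positive sample passes through the nozzle, so sorting stress could masquerade as enrichment, but the wide nozzle and exclusion of stress genes address that. Dissection would leave that asymmetry in place while adding handling time and variation between helpers.

Finally, the input also defines our reference. With whole animals, some broadly dorsal genes may score as enriched, but that is a true answer to our question, and the most specific genes should generally rank above them. Dissection would raise the fluorescent share of the unsorted sample and so compress the very enrichments we want to rank.

We can be confident in recommending whole animals as the standard input, with the procedure as written.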